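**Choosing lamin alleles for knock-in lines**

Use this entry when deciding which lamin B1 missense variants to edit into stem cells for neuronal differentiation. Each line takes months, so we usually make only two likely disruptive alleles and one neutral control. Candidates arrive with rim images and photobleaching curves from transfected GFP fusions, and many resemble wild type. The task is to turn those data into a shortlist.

1. **Retest every candidate and wild type with the CaaX cysteine changed to serine, alongside the intact versions.** Farnesyl anchoring can make both the rim and the recovery curve look normal despite faulty assembly. You could otherwise discard a useful allele or choose it as your neutral control.
2. Match cell line, expression and anchor status in every comparison, because removing the lipid itself reduces rim signal.
3. Score about 200 cells per construct at 24 and 48 hours to allow for slow nuclear entry. Compare mobile fractions, (plateau − postbleach)/(prebleach − postbleach), within each compartment.
4. Check finalists as purified proteins, since cellular lamins can compensate. Incubate at 0.1 mg/ml in physiological buffer for an hour, spin at 12,000 g for 20 minutes, and compare solubility with wild-type and nonpolymerizing controls. Aggregates pellet too.
5. Choose a neutral control that passes every test. Keep variants that fail only when unanchored as candidates, remembering that the edited protein will have its anchor.
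6. Record the ranking as provisional, because masking is supported only by sparse evidence in fly lamin.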